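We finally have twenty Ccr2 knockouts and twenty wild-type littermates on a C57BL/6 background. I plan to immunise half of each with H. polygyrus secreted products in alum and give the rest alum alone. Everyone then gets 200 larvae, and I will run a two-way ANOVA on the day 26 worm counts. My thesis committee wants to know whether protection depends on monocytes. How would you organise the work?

Make immunised knockouts versus immunised littermates your primary comparison, because the alum-only knockouts may never reach day 26. They can succumb with intestinal bleeding on days 7–9, as larvae return to the lumen. Immunised knockouts should survive and clear the worms, but your ANOVA interaction needs all four groups.

Support for this risk is slim, so try the challenge in three or four unimmunised knockouts from your colony first. Settle humane endpoints with your vet. From day 6 to day 10, look closely for weight loss, hunching, pallor and bloody faeces, and necropsy any casualty.

Should the pilot lose mice, move the alum-only knockouts to day 5 or 6, alongside matched comparators. You will learn about larval establishment and recruited cells, though not expulsion.

On day 26, give the difference between immunised groups with its confidence interval. Calculate protection as 1 − (immunised mean / alum-only wild-type mean), stating that denominator. Present survival too, leaving absent counts as unavailable. Before calling CCR2 dispensable, check for reduced gut monocytes and worms lingering in the wall.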